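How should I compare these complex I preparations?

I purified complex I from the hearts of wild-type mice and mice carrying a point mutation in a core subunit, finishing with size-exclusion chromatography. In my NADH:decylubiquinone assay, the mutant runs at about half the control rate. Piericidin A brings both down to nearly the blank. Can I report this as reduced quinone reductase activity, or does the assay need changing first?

Keep your NADH assay and compare the piericidin-sensitive rates across independent preparations. The donor becomes a concern in organisms such as Yarrowia, whose alternative dehydrogenase NDH2 can co-purify with complex I and supply inhibitor-insensitive activity. Those samples call for deamino-NADH, which NDH2 essentially cannot use. Your enzyme comes from mice, and mammals lack NDH2, so changing donors would solve nothing here.

Run both genotypes under identical conditions, with and without piericidin, and fit the linear part of A340 minus A380. Divide the absolute slope per minute by 4.81 mM⁻¹ cm⁻¹, by the path length in cm and by the enzyme concentration in mg/mL to obtain µmol/min/mg. Since the inhibitor suppresses both samples almost fully, subtracting the inhibited rate is reasonable.

Your mutant is comfortably above background, so you can also normalize to complex I content, measured through the flavin-site reaction with APAD⁺. If the difference holds, report reduced quinone reductase activity. Claiming that the residue takes part directly in catalysis would require structural or spectroscopic evidence as well.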